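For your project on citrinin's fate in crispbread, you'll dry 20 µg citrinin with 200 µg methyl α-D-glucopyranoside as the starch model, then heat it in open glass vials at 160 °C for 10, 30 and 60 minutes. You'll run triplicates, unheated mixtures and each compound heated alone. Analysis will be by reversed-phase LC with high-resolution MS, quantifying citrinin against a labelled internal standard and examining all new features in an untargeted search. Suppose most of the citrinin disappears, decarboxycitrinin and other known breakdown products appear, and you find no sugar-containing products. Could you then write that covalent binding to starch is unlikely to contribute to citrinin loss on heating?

I need to know whether this model would have produced and revealed a sugar adduct if starch forms one in crispbread. Methyl glucoside is chemically reasonable, since its anomeric position is blocked, like nearly all of starch's, and it offers similar hydroxyls. I have about 1 µmol against 0.08 µmol of citrinin, a thirteenfold excess, so the overall amount isn't limiting.

Could I miss a product? A conjugate carrying the citrinin skeleton should be retained on reversed phase, and an untargeted search allows for dehydrated or decarboxylated forms. Three heating times reduce the chance of missing a transient. Poor ionization remains possible, and seeing known breakdown products doesn't close the mass balance, because only citrinin is quantified.

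The larger question is whether the reactants ever mix. As I recall, methyl α-D-glucopyranoside crystallizes readily and melts at around 168 °C, above my oven temperature. Drying could leave separate crystals of sugar and citrinin, with most hydroxyls locked inside a lattice. Citrinin could then decompose by itself, giving exactly the supposed result. It might depress the sugar's melting point, or the residue might dry as a glass, but nothing in the design establishes that. Neither the unheated mixtures nor the compounds heated alone demonstrate molecular contact.

Crispbread starts as wet dough, where citrinin can diffuse into swelling, partly gelatinized starch and remain surrounded by a vast excess of hydroxyls as it dries. My open, dry vial skips that stage. Binding could therefore compete with breakdown in bread while having little opportunity in the model, and starch-bound citrinin would escape ordinary extraction.

The risk of a false negative is too substantial for me to write that binding is unlikely. I would report only that no conjugates were detected with dry methyl glucoside at 160 °C. To address starch, I would heat citrinin in hydrated, gelatinized starch through to dryness, extract the free compounds, then digest the residue enzymatically and search for citrinin-derived sugar conjugates.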